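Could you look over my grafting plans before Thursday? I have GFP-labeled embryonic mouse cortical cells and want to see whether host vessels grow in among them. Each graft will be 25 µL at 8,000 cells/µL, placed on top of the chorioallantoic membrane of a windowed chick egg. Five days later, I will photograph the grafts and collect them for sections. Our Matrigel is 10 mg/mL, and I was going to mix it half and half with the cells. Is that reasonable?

Yes, go ahead with half and half. It gives 5 mg/mL, above the 3-4 mg/mL generally advised for a firm gel.

I would answer differently if you were loading a very dense suspension of these cells into a small aspiration cavity in mouse cortex. There, one volume of Matrigel to four of medium is usually enough to set, and adding more can make graft size erratic and leave spaces at the host edge. Experience with that varies between labs, so try 1:3, 1:4 and 1:5 yourself if you ever move to that model.

Your grafts will sit on an open membrane. Nothing surrounds them to stop them spreading, so you need the matrix to hold a mound. Here is how I would prepare ten.

1. Thaw the Matrigel on ice in the refrigerator overnight, and precool your plasticware.
2. Allow for twelve grafts to cover pipetting losses. That means 300 µL containing 2.4 million cells.
3. Bring the cell pellet to 150 µL with cold medium, and gently stir in 150 µL of Matrigel.
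4. Make a matching batch without cells, because Matrigel can attract some vessels by itself.
5. Pipette 25 µL drops onto a sterile nonstick surface, and let them gel in a humid chamber at 37 °C for about half an hour.
6. Slide one drop onto each membrane between the large vessels, reseal the window, and incubate without turning.
7. Look the following day to confirm that the fluorescence remains in a compact spot.
8. On the fifth day, photograph and fix the grafts with their underlying membrane, and compare vessel entry with the cell-free controls.

Practice the transfer with a spare drop first. If it tears when lifted, give the others longer to set or use a higher proportion of stock.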